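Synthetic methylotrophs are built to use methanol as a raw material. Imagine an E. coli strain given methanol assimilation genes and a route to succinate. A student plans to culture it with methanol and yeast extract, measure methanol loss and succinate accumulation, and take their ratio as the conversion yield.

That ratio assumes the extract contributes no succinate. Yet in an E. coli engineered to make diols from acetate, it supplies almost all the product. There the solution is defined medium with 5 g/L acetate, vitamins and one 0.88 g/L aspartate dose, though this may not transfer to methanol.

The student should compare triplicates with and without methanol, then divide the extra succinate by methanol consumed, corrected for evaporation. A clear increase justifies reporting that net yield. Without one, the student should develop a defined medium, keeping the methanol-free control.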